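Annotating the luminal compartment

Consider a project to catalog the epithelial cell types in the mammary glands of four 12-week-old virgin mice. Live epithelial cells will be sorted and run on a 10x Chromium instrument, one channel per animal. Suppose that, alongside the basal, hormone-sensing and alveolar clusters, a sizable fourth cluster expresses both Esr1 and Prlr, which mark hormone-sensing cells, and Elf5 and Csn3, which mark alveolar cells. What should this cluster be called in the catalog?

It should go unnamed until it has been screened for doublets, which are two cells recorded under one barcode. In adult mouse mammary epithelium, some apparent luminal intermediates carry doublet signatures, even in sorted preparations. They can be large enough to imply an overall doublet rate several times the roughly 10% or less predicted from loading. That prediction covers only chance co-encapsulation, so a cluster is not real merely because it exceeds it.

A workable screen has five steps.

1. Cluster each animal separately, before integration or trajectory analysis. Look for mixed clusters with raised transcript and gene counts and no markers of their own.
2. Score the cell cycle. Dividing luminal cells also have high counts, but express distinctive genes such as Mki67. Retain any cluster with its own markers or ordinary single-cell counts.
3. Run DoubletFinder and see whether its calls concentrate in the cluster. Workable settings are a 20% expected rate, pN = 0.25 and pK chosen for each sample.
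4. Build a synthetic doublet by averaging the mean normalized profiles of the hormone-sensing and alveolar clusters. Correlate it with the suspect cluster's mean profile, taking 0.99 or above as a working criterion. This is insufficient alone, since related cells correlate highly anyway, so compare each parent separately too.
5. Remove a cluster only when high counts, absent distinguishing markers, concentrated calls and a match to the mixture occur together. Then merge the dataset's samples and repeat at a 10% expected rate.

Some discarded barcodes may be real, RNA-rich intermediates. Before claiming an intermediate, stain an aliquot of the loading suspension for nuclei and one marker of each parent, and count the double-positive objects under a microscope. Attached pairs point to doublets, whereas single cells support co-expression. If the fourth cluster meets all four conditions, omit it from the cell types and report it as putative doublets.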